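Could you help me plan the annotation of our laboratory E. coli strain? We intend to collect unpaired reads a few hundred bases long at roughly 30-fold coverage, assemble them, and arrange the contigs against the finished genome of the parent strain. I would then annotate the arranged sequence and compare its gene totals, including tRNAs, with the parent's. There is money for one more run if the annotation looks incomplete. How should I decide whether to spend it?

A draft's tRNA total comes out of three steps: reads are joined into contigs, contigs are placed or set aside, and a predictor scans what remains. With unpaired 400-base reads, Newbler assembly and SynMap ordering, E. coli K-12 ends up with about half its 86 tRNA genes, even at 50-fold coverage. Nearly all the absentees belong to tandem tRNA clusters and rRNA operons at contig breaks, most likely because the reads are too short to bridge those repeats. Expect something similar, and measure it for your pipeline.

Run one predictor, with identical settings, on the parent, on all contigs including unplaced ones, and on the arranged sequence. Align the draft to the parent and list each tRNA locus across the three scans. This separates annotation differences from genes lost in assembly or in ordering. Search the raw reads before calling any gene deleted, especially an isolated one far from a break.

If the missing genes sit at repeat breaks, keep every contig, lower your expected total, and do not buy another run to raise it.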